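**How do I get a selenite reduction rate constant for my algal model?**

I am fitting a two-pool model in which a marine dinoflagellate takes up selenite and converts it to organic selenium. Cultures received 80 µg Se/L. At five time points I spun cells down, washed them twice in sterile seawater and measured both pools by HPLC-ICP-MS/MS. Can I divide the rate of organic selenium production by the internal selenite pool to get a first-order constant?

Dividing by the selenite in seawater-washed pellets is the usual route, but that denominator can include selenite stuck to the outside of the cells. If half of it is external, your constant comes out at half its true value. Fitting cannot reliably separate the two, so repeat the harvest first.

Make 0.6 M NaCl with 2.4 mM NaHCO₃ and **25 mM sodium phosphate**, pH 7.5. Phosphate removes more selenite than salt alone, probably by competition, and largely spares the organic pool. Collect cells at 5,700 × g for 20 minutes, avoiding filters. Wash three times in the chilled solution, spinning at 3,800 × g for 10 minutes, all at 4 °C. Freeze straight away in liquid nitrogen.

Support for this is limited to a couple of species in stationary phase, so try one, two and three washes with and without phosphate on your own alga. Look in the cell extracts for selenite flattening out while organic peaks stay level.

Then fit using the wash-resistant selenite, stating that its internal location is an assumption. Any that remains outside will still bias the constant downward.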